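# Expect +28 Da from N3-propargylated RNA after gel purification

Short RNA propargylated at adenosine N3 by the ribozyme SAMURI is 38 Da heavier than unmodified RNA directly after the reaction, but only 28 Da heavier after denaturing polyacrylamide gel purification. The lighter product still undergoes click chemistry. If you look only for the usual +38 Da, you could discard successfully labelled RNA. The likely explanation, inferred from masses and reactivity, is that water opens the alkylated ring (net +56 Da), which then loses a formyl group (net +28 Da).

1. Measure a crude aliquot by mass spectrometry directly after a one-hour reaction, alongside unmodified RNA. The usual +38 Da is right at this stage.
2. Measure again after gel purification, expecting +28 Da. Comparing the spectra is a workable way to recognise the conversion.
3. Confirm the alkyne. One workable test uses 10 μM RNA, 500 μM CuBr, 1 mM TBTA and 1 mM biotin azide in water/DMSO/tert-butanol (5:3:1). Incubate at 37 °C for 1 hour and look for a gel shift against unclicked product, because the modification alone shifts the band.
4. If you digest the purified RNA to nucleosides for LC-MS, extract m/z 296.13. Searching for the intact adduct at m/z 306.12 misses the product. So does looking for a new peak at 260 nm, because the product co-elutes with guanosine and probably absorbs weakly.

Whether the gel workup drives the conversion or merely gives it time isn't established, so look for +38, +28 and possibly +56 Da in stored, long-incubated or gel-free samples.

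If you need the intact adduct, split a fresh +38 Da sample. Gel-purify half, hold half in pH 7.5 buffer at the elution temperature throughout the workup, then measure both. If the purified half converts much more, something in the workup, possibly ribozyme removal, promotes conversion, so try gel-free purification and remeasure. If both convert similarly, time in buffer is enough, so use fresh material. If neither converts, keep expecting +38 Da. This check does not prove the product's structure.

The conversion is known in short, related RNAs modified in vitro, and isn't established for long RNAs or in cells. Methyl and allyl adducts convert only partly, so expect a mixture of intact, hydrated and deformylated forms. Deoxyadenosine gives a second product consistent with an abasic site. Propargylated 1-deazaadenosine and 7-deazaadenosine keep the usual +38 Da after purification, although the former also shows depurination. Free N1-, N6- and 2′-O-propargyladenosine standards appear at the usual m/z 306.12.

If your purified RNA reads +28 Da, click-test it before rejecting it. If it reacts, keep it for labelling.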